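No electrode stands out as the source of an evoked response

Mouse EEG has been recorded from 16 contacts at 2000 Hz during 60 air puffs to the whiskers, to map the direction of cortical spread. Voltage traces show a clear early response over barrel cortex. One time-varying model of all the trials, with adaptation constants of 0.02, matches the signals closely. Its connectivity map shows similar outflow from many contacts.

**Likely cause:** A General Linear Kalman Filter fitted jointly at this rate can overfit, burying the driver under spurious connections. A close fit does not exclude this, and adjusting only the order is unlikely to cure it.

**Fix:** Refit one trial at a time, keeping both constants within 0.02–0.05. Set the order to the maximum delay times the sampling rate Fs, such as ten for 5 ms. Convert the lag coefficients A_r using A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs). Obtain flow from j to k as |A_kj|² / Σ_m |A_km|², then average across trials and the relevant band. Expect somewhat later peaks.

**If timing is critical:** Provided interaction timescales are known, retain the joint fit but downsample to about 500 Hz with antialiasing, cutting the order proportionally. Very brief interactions may be lost.

**Confirm:** Across mice, bootstrap barrel cortex's peak summed outflow minus its nearest rival's. The 95% interval should sit above zero. Inspect latency and targets too, and test nearby settings, since these values are provisional.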